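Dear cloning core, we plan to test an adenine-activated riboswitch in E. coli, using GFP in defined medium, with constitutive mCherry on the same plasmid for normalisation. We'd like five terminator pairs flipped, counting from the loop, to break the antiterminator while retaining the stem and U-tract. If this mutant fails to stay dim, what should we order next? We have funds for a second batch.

Plasmid copy number would be most people's first suspect, but your mCherry ratio accounts for that.

We would look at the double duty of the bases you're changing. When two activities depend on the same structure, a multiple substitution can remove both. A standard double mutation in the protein TKS5, meant to remove lipid binding, also removes a protein association, and it takes single substitutions to tell them apart.

Your unintended casualty could be termination itself. That would raise GFP, making it seem that the antiterminator had survived or never mattered. As few as four loop-end flips can weaken a purine switch's terminator with pairing, GC content and U-tract preserved, though the reason isn't known.

Order cumulative single-pair steps from each end of the shared segment. Don't skip two and three, since the window can be that narrow, although the evidence comes from one terminator. For every version and wild type, order a companion lacking the aptamer and upstream antiterminator strand, but retaining any aptamer bases that form part of the terminator hairpin. Keep the smallest mutants that are dim with and without adenine and whose companions match the wild-type companion.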